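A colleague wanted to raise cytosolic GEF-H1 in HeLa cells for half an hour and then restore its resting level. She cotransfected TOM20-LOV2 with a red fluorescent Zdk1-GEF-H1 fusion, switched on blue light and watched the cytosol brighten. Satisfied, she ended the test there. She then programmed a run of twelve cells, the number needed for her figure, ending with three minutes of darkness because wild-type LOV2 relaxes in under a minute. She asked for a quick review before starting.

Her test established release, but the figure also depends on recapture. That requires mobile cargo and reachable binding sites, however quickly LOV2 relaxes. Her anchor is prone to aggregation, so the cytosol may dim only partly or remain bright.

She should rebuild it with moxBFP between TOM20 and LOV2, with a coiled-coil linker on each side, and record at least 24 cells. Even with that construct, she should budget for only about half recovering. The moxBFP image belongs at the end, since taking it activates LOV2.

She should also use dim light, extend darkness to a little over half an hour, and pilot the entire cycle. In each cell, she can track the bleach-corrected minimum epifluorescence away from the nucleus and crowded mitochondria. Dividing the fall in darkness by the rise under light gives the fraction recovered. Values near one, with cargo visibly back on mitochondria, indicate success. Aggregates and excluded cells should be reported.

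Support for the redesign is limited. If her existing anchor recaptures fully in that pilot, she can keep it.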